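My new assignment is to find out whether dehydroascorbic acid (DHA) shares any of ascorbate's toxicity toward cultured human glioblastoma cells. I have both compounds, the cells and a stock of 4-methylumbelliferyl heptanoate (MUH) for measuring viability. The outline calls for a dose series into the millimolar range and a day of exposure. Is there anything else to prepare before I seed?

I'll need sulforhodamine B (SRB) too. MUH catches ascorbate's strong toxicity in these cells but misses DHA's milder effect. At 4 mM for a day, I should expect nearly unchanged fluorescence even with attached protein down by up to about half.

Right after the MUH read, those same wells get two cold PBS washes, 30 minutes at 4 °C in 10% trichloroacetic acid, and SRB. I'll show each assay as a percentage of its untreated control. Should protein alone sink beyond the replicate noise, my verdict on DHA will come from the protein.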